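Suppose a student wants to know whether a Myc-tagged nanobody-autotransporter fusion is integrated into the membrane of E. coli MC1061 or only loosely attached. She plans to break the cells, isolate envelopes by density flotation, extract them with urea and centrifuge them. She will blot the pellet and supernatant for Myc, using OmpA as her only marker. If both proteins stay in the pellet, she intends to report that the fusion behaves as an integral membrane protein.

**1. When is OmpA an inadequate control for a fusion like this?**

It falls short when whole cells are treated with protease and loss of the fusion is taken to show surface display. In E. coli expressing nanobody-autotransporter fusions, proteinase K can leave OmpA nearly intact while removing almost half of the soluble periplasmic protein SurA. A fusion may decrease just as much without staining on the surface. In that assay, fusion loss must clearly exceed the loss of a periplasmic marker in the same cells, and surface staining must confirm it.

**2. Does that concern affect this student's experiment?**

It does not. She is extracting isolated envelopes and asking about membrane integration. The cells are deliberately broken, no protease is added, and nothing in her reasoning depends on the outer membrane shielding the periplasm. Whatever causes SurA loss in whole-cell digests, it has no bearing on her conclusion. Her marker only needs to show where integral membrane proteins end up after extraction. OmpA is an integral outer membrane protein, so it suits that job.

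**3. How should she carry out and interpret the extraction?**

She should divide the envelopes into equal portions, resuspend one in urea and the other in buffer alone, and incubate them under the same conditions. She should then ultracentrifuge both, collect the supernatants, and bring each pellet to the same volume as its supernatant. After blotting equal volumes for Myc and OmpA, she can calculate the retained fraction of each as pellet signal ÷ (pellet signal + supernatant signal).

OmpA should remain in the pellet. A fusion that urea releases behaves as a peripherally attached protein. If the fusion stays with OmpA, she should report it as behaving like an integral membrane protein, just as she planned.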